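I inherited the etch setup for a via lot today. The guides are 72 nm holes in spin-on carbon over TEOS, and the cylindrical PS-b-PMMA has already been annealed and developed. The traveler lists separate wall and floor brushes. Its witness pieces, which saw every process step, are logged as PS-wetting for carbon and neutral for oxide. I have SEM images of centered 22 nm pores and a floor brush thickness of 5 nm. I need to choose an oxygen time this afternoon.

These pores form because PS lines the walls and leaves a removable PMMA core. If the oxide still preferred PMMA, as it can under a styrene-rich brush, it would gather its own PMMA layer and leave tens of nanometers of PS beneath that core. But my processed oxide witness is neutral, so that driving force is missing. I'll use the ordinary directional oxygen step, timed as 5 nm divided by the in-hole rate plus normal overetch. Then I'll etch the oxide, strip, and do the routine check of opening and size.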